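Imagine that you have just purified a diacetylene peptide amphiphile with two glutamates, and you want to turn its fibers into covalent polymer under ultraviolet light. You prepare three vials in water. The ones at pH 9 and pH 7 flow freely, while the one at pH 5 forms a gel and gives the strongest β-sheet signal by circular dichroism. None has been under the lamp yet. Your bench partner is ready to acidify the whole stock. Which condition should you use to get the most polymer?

A quick vote for the gel would mistake strong assembly for reactive assembly, and it could cost you much of your polymer. Diacetylenes appear to join only when neighbors sit in a particular orientation. Removing charge can lock them into some other arrangement, even one with a beautiful β-sheet spectrum. Meanwhile, your runny neutral sample may already be full of long, reactive fibers.

So keep the stock at pH 7, without added salt, and let the reaction itself decide. Make samples of about 5 mM at pH 5, 7 and 9. Irradiate them identically, taking spectra from 30 seconds out to one hour. Integrate the absorbance from 400 to 700 nm, find the pH with the largest signal, and test smaller steps around it. Also divide the absorbance at 640 nm by that at 530 nm. A high value means ordered, blue polymer, although neither number is an absolute conversion. If the winner is still liquid, that is fine.

The evidence for pH 7 rests on one glutamate-bearing molecule, and the geometric explanation is an inference. That is why you test on both sides.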